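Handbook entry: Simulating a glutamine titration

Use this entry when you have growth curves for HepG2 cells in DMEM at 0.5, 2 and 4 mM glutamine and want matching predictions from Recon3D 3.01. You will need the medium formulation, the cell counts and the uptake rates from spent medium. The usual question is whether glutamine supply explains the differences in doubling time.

1. Close sinks, demands and all uptake except oxygen and DMEM components, leaving secretion unchanged. Expect zero growth at every glutamine level, because the model cannot synthesise the generic acyl groups its phospholipids require.
2. Resist reopening the triglyceride sink. It conceals the defect by feeding the cells fat that DMEM lacks.
3. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. This connects fatty acid synthesis to membrane synthesis. The equal ratio is assumed.
4. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA, since the other two forms also lack a source.
5. Maximise a temporary demand for each donor, as a single blocked one disables step 3. Check your octadecadienoyl isomer, because linoleate must come from the diet.
6. Confirm that phospholipids and biomass form. Then shut all uptake and verify that no ATP or carbon is produced, since placeholders can conceal imbalances.
7. Run the titration with your measured rates. Treat lipid fluxes as untested, and if you used serum, add its lipids as explicit uptakes.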